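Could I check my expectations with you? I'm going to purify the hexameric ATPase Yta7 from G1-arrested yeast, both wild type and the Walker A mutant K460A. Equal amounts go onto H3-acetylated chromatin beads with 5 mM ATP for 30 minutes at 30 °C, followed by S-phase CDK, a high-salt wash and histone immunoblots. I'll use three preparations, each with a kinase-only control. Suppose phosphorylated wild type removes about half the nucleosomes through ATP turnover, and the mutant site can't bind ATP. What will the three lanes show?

You should see full histone signal in the kinase-only lane, about half of that with wild type, and essentially full signal again with K460A, assuming you blot what stays on the beads.

The kinase alone has no way to pull nucleosomes apart, so that lane sets your 100%, including any small loss in the wash. Phosphorylated wild type removes half the nucleosomes, and the displaced histones wash away, so H3 and H2A should fall roughly together. K460A can presumably still be phosphorylated, but stimulating a motor achieves nothing if its working site can't bind ATP.

I do wonder whether the mutation might also loosen the hexamer or weaken chromatin binding, since nucleotide helps stabilise some AAA+ rings. But would that move a band? A mutant that binds chromatin and sits idle leaves the histones in place, and so does one that never assembles or binds. The distinction would matter if you wanted to claim that K460A engages chromatin normally and fails only at extraction. Here you've already supposed that removal runs on ATP turnover, so either route gives the same lane.

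A twofold drop should be comfortably visible with the blots in their linear range. Normalising each of your three preparations to its own control, I'd expect roughly 100%, 50% and 100% for kinase only, wild type and K460A.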